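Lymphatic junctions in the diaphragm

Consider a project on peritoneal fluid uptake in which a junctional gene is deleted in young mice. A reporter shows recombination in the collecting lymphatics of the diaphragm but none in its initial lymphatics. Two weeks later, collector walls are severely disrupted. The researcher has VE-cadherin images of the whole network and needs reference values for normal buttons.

Take the reference values from matching initial lymphatics in tamoxifen-treated control littermates. The mutant's unrecombined vessels seem a convenient standard, but they drain into damaged collectors, which can be enough to disorganize buttons within this interval. Treat them as an experimental group, comparing button length, spacing and orientation animal by animal. For the same reason, abnormal buttons after network-wide deletion would not prove that the gene acts locally. This effect is known from images of juvenile ear skin, so let the littermate comparison decide whether it extends to the diaphragm.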